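How far can you trust a label away from home? The G42 mouse line lights up fast-firing inhibitory neurons in the neocortex. In the piriform cortex, which handles smell, it lights up slower cells, so borrowed expectations mislead.

Likewise, microbiologists recognise an inoculated staphylococcus by seven conserved genes. Bacteria already living in purchased mice can match at all seven, making failed colonisation look successful. Both labels admit strangers, which brings me to your proposal.

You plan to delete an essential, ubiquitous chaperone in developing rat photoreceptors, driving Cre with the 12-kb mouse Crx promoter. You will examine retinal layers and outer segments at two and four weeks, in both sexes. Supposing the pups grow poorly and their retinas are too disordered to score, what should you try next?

You are letting one borrowed piece of DNA define a cell type. Any other cells that respond to it get the same treatment, and their troubles are charged to your target. Since every tissue needs your chaperone, simply collecting earlier could leave you overstating its role in photoreceptors.

In rats this is a suspicion. In mice, 12-kb Crx-Cre also acts in the retinal pigment epithelium (RPE) and brain. Removing both cytosolic HSP90s with it causes retinal whorls, possibly through the RPE, and stunting. The 219-kb BAC-Crx-Cre preserves layers and growth, though outer segments still fail.

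Unlike a miscounted colony, a damaged retina cannot be put right by identifying things more carefully afterwards. So cross your driver to a tdTomato reporter and inspect RPE, bipolar cells and brain. If RPE or brain is labelled, try a driver built on the 219-kb BAC, and require labelled photoreceptors beside unlabelled RPE before repeating the deletion.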